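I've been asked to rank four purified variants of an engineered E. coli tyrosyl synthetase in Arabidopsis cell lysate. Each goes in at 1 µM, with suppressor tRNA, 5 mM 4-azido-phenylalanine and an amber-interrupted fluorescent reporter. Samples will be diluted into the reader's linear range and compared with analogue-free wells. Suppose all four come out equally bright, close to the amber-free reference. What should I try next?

Detector saturation is the obvious suspect, but diluting into the linear range disposes of it.

I'm more interested in what all four reactions share, which is an extract equipped for the kind of chemistry I'm adding. If a background process already takes the response near its ceiling, good and useless additions look alike. I remember that sending a methylating enzyme to a DNA element in a leaf can have no visible effect, probably because the plant methylates the element first.

Here the plant's synthetases might get to my tRNA first. Differences among variants would be compressed, and I might pronounce all four excellent without evidence that any works. Dark analogue-free wells wouldn't help, since a host route could need the analogue too.

That is how tobacco BY-2 lysate behaves: this analogue and tRNA yield reporter with no engineered synthetase, probably through host charging. I can only suspect it in Arabidopsis, so my next reaction will omit just the synthetase. If it stays at blank level, I can simply dilute the variants until they separate. If it is bright, I'll lower the analogue or tRNA until it falls well below the reference, then test each variant at 0, 1, 2 and 5 µM. Only reproducible gains over zero enzyme will count toward the ranking.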